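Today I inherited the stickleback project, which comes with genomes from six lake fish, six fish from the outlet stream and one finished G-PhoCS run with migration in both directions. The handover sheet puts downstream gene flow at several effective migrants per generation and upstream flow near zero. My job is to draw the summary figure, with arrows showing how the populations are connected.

A thick downstream arrow is tempting, but above about one migrant per generation, another seed could shrink or reverse it. These fish are probably too thoroughly mixed to preserve much directional signal, so I can't trust the upstream value either. I need at least three independently seeded chains, compared side by side. I also need replicated fits to matched simulations, to see whether one-way flow is recovered and symmetric flow stays symmetric. Until both support an arrow, I'll draw a plain line labelled "high gene flow, direction unresolved."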